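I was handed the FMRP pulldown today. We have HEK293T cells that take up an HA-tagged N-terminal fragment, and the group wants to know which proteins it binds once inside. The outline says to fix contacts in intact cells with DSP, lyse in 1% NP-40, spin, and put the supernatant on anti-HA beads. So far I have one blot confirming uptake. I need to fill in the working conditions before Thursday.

My beads will only see what survives the spin. The customary 0.5–1 mM DSP can pellet most of this bait, probably by tying it into RNA-protein networks, so I may need a hundredfold less, around 1–10 µM. Halving the dose a few times won't get me there. I'll start near 10 µM for 30 minutes at room temperature, bracket that with 0.5–100 µM and an untreated dish, and blot supernatants and pellets. I'll keep the highest dose that leaves solubility unchanged. That window comes from one fragment in one line, so my own blot decides.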